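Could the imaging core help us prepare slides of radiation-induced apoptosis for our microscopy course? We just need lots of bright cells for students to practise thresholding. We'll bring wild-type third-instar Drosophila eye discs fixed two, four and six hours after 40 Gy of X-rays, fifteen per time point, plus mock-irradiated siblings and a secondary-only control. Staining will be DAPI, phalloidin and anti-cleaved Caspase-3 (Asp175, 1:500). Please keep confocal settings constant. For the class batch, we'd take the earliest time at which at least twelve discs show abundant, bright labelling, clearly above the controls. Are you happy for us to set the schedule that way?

Forty gray is a standard, strong apoptotic dose for third-instar imaginal discs, and wild-type tissue normally responds within a few hours. Two hours may catch the response while it is still building, but by four to six you should have plenty of labelled cells. Your series covers that rise, and a weak early point would simply fail your criterion and pass the choice to a later one.

The antibody was raised against a mammalian protein, which might give someone pause, but it is routinely used to label dying cells in flies. There it reports caspase activation more broadly than cleavage of one particular enzyme. That would matter for a claim about mechanism, whereas your students only need bright objects associated with apoptosis. The dilution is reasonable, and a poor antibody lot would be obvious in this run, before you made the class batch.

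Eye discs also have some natural cell death, and they won't respond uniformly, because differentiating cells behind the furrow are more resistant than the proliferating cells ahead of it. The mock-irradiated siblings show the natural level, and the secondary-only control shows background from the detection step. Regional labelling is useful for this exercise, since it puts bright and quiet areas in the same image, with DAPI and phalloidin for orientation. Constant confocal settings make the comparison between times fair.

As for taking the earliest passing time, you could miss the peak, but you have no need to find it. Requiring abundant, bright signal in twelve of fifteen discs already excludes a time when labelling is only just detectable or appears in a lucky few. Later samples may also contain more fragments and clumps, so waiting wouldn't necessarily give better teaching material. An occasional dim disc in the class batch would cost a student no more than moving to the next one.

Yes, we're happy with that schedule. Bring the discs as planned, and we'll image them at constant settings and use the earliest time that meets your criterion.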